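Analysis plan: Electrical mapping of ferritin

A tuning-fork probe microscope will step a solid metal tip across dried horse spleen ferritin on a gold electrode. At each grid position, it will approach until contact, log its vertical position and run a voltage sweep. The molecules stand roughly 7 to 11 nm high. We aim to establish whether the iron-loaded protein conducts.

Current alone will not count as evidence, because leakage to the electrode can reach about 20 nm, well past tunnelling range. Since findings vary between laboratories, we will determine this instrument's limit.

Insulating and conducting particles bracketing ferritin's heights will be mapped under identical conditions. For each pixel, we will plot zero-bias dI/dV against contact height above the gold. The threshold will be the height beyond which the insulator reads as noise while the conductor remains high. Only ferritin pixels exceeding it will be interpreted. Current elsewhere will be labelled indistinguishable from leakage.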